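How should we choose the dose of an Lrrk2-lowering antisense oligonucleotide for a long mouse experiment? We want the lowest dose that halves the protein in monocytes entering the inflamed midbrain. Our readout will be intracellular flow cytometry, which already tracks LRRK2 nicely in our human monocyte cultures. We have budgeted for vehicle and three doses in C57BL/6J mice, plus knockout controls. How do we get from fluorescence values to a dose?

Most people would dose the wild types and divide treated fluorescence by vehicle fluorescence. That ratio may be almost entirely background. Mouse macrophages in culture have roughly five times less LRRK2 than human ones, so even untreated mice can overlap knockouts. An effective dose would then look inactive, and a different clone may not rescue it.

1. Secure a measurable baseline by ordering JAX 012466. These BAC transgenics overexpress normal mouse Lrrk2 from its own promoter, giving macrophages approximately human levels. Add knockouts for every run and a few nontransgenic littermates. Confirm that your oligonucleotide targets the transgene's transcript.

2. Before dosing, surface stain, fix and permeabilize spleen cells, then titrate Alexa Fluor 647 c41-2 on the live CD45-positive, CD11b-positive gate. If only transgenics separate from knockouts, wild types cannot support this readout. If nothing separates, repair the stain. Published support is thin, so this pilot matters.

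3. Dose the transgenics and recruit monocytes, for example with 10 µg α-synuclein fibrils injected bilaterally into midbrain, including saline controls. Collect blood and perfused midbrain 72 hours after injection. Digest the brain tissue for 35 minutes at 37°C with 1 mg/mL collagenase IV and 20 µg/mL DNase I.

4. Gate CD11b-positive, Ly6G-negative, CD45-high infiltrates apart from CD45-low microglia. Analyze both Ly6C subsets, as the negative one may hold the most protein.

5. Subtract the matching knockout median from each population's median. Vehicle animals should show clear monocyte signal and little in microglia or T cells. Analyze paired blood separately, since recruited cells may have higher levels.

6. Calculate percent lowering as 100 × (1 − treated specific signal / vehicle specific signal), and take the lowest dose reaching 50 percent.

That dose applies to overexpressing mice, whose cells may respond differently. Before using it in wild types, verify lowering by immunoblot of sorted cells.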